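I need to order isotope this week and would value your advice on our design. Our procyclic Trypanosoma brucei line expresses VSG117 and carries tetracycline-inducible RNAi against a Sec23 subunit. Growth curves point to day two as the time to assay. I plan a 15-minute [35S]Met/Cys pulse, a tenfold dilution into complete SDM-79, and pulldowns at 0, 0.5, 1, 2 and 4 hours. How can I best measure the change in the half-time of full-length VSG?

Order enough for a pilot, because your schedule skips the interval that could mislead you. Certain VSG-expressing procyclic RNAi lines go on incorporating label during the first half hour after dilution. An extra 20% of label would lengthen the time to reach half the starting signal by roughly a quarter.

Split induced and uninduced cultures between plain SDM-79 and medium giving 10, 30 or 100 µg/mL cycloheximide. At 0, 5, 10, 20 and 30 minutes, measure full-length VSG plus the fragment in the supernatant. A growing total means the pulse has not ended. Only a few lines are known to behave this way, so keep your original chase if its total is level.

Otherwise, put the lowest effective dose into the warmed SDM-79 beforehand for both conditions, and ice the zero sample immediately after mixing. Compare later slopes with and without inhibitor to check for effects on trafficking.

Fit three biological replicates to F(t) = exp(−kt), where F is the full-length fraction remaining. Give ln(2)/k with its confidence interval, treating values beyond four hours as imprecise.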